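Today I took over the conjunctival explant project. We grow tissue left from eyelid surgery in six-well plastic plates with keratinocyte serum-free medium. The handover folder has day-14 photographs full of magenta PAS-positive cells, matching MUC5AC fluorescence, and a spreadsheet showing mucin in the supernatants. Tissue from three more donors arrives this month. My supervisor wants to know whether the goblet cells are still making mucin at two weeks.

Everything in that folder could come from granules filled before surgery. In these conditions I should expect the message to drop around a thousandfold in a week or so while staining survives.

My priority is therefore to freeze RNA and protein from each donor's dispase-isolated epithelium on arrival. I'll harvest sister wells at days 7 and 14, lifting out the explants first.

For MUC5AC qPCR, I'll subtract the mean Cq of several stable reference genes and calculate 2^−ΔΔCq against day 0. I'll believe a blank only if the references and fresh target amplify. I'll also blot reduced lysates from a 3–8% Tris-acetate gel, measuring only the smear at roughly 500 kDa and higher, because small bands can persist. UEA-1 assays of lysate and equally timed supernatants, divided by cell protein, will give me storage and release.

I'll answer yes only if all four hold up. Stained cells without transcript mean no. Nobody has validated thresholds, so I need replicate wells to judge declines and pilot donors to set minimum levels.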